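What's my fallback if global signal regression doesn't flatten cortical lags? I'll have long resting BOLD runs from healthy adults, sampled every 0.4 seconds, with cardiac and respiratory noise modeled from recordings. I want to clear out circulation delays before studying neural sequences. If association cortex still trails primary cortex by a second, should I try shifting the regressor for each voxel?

Best answer: Most people would blame aliased heartbeat, but you're already modeling that from recordings. Both of your fixes, though, assume that the delay belongs to one removable signal. When delay arises in the responder, every input acquires it, and subtracting one leaves the others just as late.

Network activity in association cortex passes through the same possibly slow vessels as the global fluctuation. You could therefore mistake the leftover second for a neural sequence.

Resting cortical lags probably reflect local hemodynamic response timing more than blood-borne arrival, and a synchronous trigger can produce much the same pattern. Even shifted regression can't be expected to eliminate it.

Labs report mixed results, so verify this next. Extract networks with spatial then temporal independent component analysis, map lags against each network's time course, and correlate the centered maps with the global lag map. Skip networks spanning very little lag. If the maps agree, use the global map to approximate regional hemodynamic timing, and correct for it before looking for sequences.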